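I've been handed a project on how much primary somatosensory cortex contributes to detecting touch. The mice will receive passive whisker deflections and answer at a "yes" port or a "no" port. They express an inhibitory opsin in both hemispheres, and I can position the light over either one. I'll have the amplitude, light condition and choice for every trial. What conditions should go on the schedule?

Most people would first silence the side opposite the whisker, use the other side as the control, and compare thresholds. But contralateral silencing pushes answers toward "no", and ipsilateral silencing pushes them toward "yes", even without a deflection. I would be counting both pushes as lost sensation. Not every lab gets the same result, so I need to measure this on our rig.

First, and above all, each side gets compared with its own interleaved laser-off trials. I can use one target per session, with light on 50% of trials. The amplitudes must include zero and values near threshold.

Second, I'll run sessions with the light visible but blocked from the brain, and I'll record to confirm suppression. Strong deflections can leave residual activity, so good performance on those won't prove the area dispensable.

Third, if ipsilateral light shifts the answers, I'll silence both hemispheres together and look for the bias to largely cancel. That means mapping both targets and matching the light per site. With halorhodopsin, two fibres over thinned skull at 30 mW each, on for the whole trial, will do it.

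Fourth, I'll show raw response curves, false alarms and d′, calculated as z(hit rate) − z(false-alarm rate), where z is the inverse standard normal cumulative distribution. Threshold blends bias with sensitivity, and the fitted slope is an unreliable guide to sensitivity here. Contralateral silencing also reduces near-threshold d′, so there is room for a sensory role. Evidence for a modest bilateral loss is weak, and such a loss isn't a validated measure of the area's contribution.

Fifth, I'll train a separate group with the ports reversed. A decision bias follows the answer's meaning, whereas a lick preference stays with the direction.

Unless verified ipsilateral suppression leaves "yes" reports and false alarms unchanged, with tight intervals, I won't call it a control. If they move, I'll run the bilateral sessions before claiming any lost sensation.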